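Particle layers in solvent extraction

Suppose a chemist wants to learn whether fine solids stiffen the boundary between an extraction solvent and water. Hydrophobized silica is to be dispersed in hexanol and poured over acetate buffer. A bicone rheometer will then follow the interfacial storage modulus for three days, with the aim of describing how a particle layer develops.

Time any settling first, and complete the rheology before it starts. In the related solvent octanol, even when initially dry, negatively charged hydrophobized silica sinks while the modulus rises beyond two days, so sediment can be mistaken for film. Hexanol also absorbs water.

Follow haze, deposit and supernatant concentration for three days in dry hexanol, saturated hexanol and dry hexanol over buffer, duplicating the cell's material and oil depth. If nothing settles, presaturate and measure normally. Otherwise, use the stablest condition, stop before deposition, and require independent adsorption evidence, such as tension below a particle-free blank, before reporting a film.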